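A helper T cell bearing both CD25 and CD127 is usually a conventional cell when it comes from blood. In breast tumours, such cells can resemble regulatory T cells, possibly because they are converting. Filing them as conventional can exaggerate the ancestry shared by the two groups.

Similarly, a GAD65-EGFP reporter marks inhibitory neurons in mouse cortex but, for reasons unknown, includes many apparently excitatory ones in the basolateral amygdala. Averages over fluorescent cells then drift toward excitatory values. Each rule, once exported, credits one population with another's properties.

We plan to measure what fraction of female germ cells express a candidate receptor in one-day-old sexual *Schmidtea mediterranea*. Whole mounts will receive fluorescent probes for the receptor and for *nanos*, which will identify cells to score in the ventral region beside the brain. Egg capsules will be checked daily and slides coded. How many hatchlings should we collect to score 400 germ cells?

The calculation trusts one marker to define a population at an early stage of life. If other cells carry it, the sample is both smaller than it looks and mixed. Here *nanos* stands where the reporter did, and the hatchling head replaces the amygdala. We would stop collecting too soon, and a receptor confined to the extra cells could be assigned to the germ line. Unlike the tumour cells, these are not suspected intermediates. Their position hints that they may be neurons.

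About 60% of anteroventral *nanos*-positive cells lack *piwi-1*, which germ cells and stem cells share, and are probably somatic. Female counts thus run about 2.5-fold high, whereas dorsolateral male counts hold.

1. Add *piwi-1* in its own channel, with DAPI. Do not use *klf4l* instead, as it marks only about 56% of female germ cells.
2. Budget for 1,000 *nanos*-positive cells to obtain 400 germ cells. Divide 1,000 by a pilot's mean anteroventral *nanos* count to estimate the hatchlings needed.
3. Confirm that stem cells at the scoring depth show clear *piwi-1*.
4. Score the receptor only where *nanos* and *piwi-1* surround the same nucleus in a single section.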